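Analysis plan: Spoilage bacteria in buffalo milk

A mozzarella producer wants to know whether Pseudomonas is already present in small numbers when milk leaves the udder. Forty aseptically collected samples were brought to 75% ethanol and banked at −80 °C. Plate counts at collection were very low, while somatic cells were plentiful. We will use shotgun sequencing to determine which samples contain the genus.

A quick analysis could err in either direction. Total extraction could bury Pseudomonas under buffalo reads, while a rise after host removal could reflect Pseudomonadaceae DNA from the kit.

We will begin with host depletion, since alcohol preservation does not necessarily cost bacteria their DNA during nuclease treatment. Each 4 mL aliquot will be centrifuged at 16,000 × g, drained completely, and suspended in 200 µL of PBS. HostZERO depletion will precede milling for 3 minutes at 50 Hz in a precooled instrument.

Ethanol tolerance has not been established for Pseudomonas, so a pilot comes first. Milk spiked before preservation and unspiked milk will each be extracted with and without depletion, and each kit will have its own sequenced blank. Kraken2 assignments will be checked by BLAST.

We will adopt depletion if it lifts target reads per million clearly beyond both the untreated portions and background. Signals also found in blanks will not be credited to the udder on abundance alone. Untreated material will be reserved for community profiling, because depletion can reduce Moraxellaceae and Staphylococcaceae.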